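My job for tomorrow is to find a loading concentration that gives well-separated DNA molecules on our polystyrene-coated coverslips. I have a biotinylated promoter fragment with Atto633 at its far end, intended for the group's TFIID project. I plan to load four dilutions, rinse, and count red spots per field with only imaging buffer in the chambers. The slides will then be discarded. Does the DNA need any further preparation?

Atto633 makes me pause, because it appears to attract TFIID labeled with Atto565-Tris-NTA, and those arrivals would pass for DNA binding. For a binding run with that pair, I would map the spots and then cut off the dye at a restriction site in the primer before adding protein.

Tomorrow's chambers never receive TFIID, though. I am scoring no binding, so there is nothing for the dye to mimic. I'll use the DNA as it is, count the spots, and choose the dilution that gives plenty of clearly separated molecules.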